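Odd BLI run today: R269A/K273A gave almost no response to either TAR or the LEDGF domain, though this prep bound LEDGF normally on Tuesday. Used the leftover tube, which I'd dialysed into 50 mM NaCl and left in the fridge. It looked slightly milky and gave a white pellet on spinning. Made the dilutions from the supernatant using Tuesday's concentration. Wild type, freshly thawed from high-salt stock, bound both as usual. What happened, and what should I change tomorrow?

Your mutant almost certainly precipitated in 50 mM NaCl, where integrase is poorly soluble. The pellet took most of the protein, so Tuesday's concentration no longer applied. Losing LEDGF binding too, while wild type worked, fits that. A quick A280 or gel of the supernatant should confirm it.

Tomorrow, thaw a fresh high-salt aliquot, spin it cold for ten minutes and measure the supernatant's concentration. Skip dialysis and dilute just before the run into the buffer that worked on Tuesday, matching final salt across mutant, wild type and reference wells. If you have no aliquots left, make a fresh prep, as redissolved protein is unreliable.

Run LEDGF first as your activity check. Weak TAR binding is expected for R269A/K273A, but only counts once the same sample binds LEDGF normally.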